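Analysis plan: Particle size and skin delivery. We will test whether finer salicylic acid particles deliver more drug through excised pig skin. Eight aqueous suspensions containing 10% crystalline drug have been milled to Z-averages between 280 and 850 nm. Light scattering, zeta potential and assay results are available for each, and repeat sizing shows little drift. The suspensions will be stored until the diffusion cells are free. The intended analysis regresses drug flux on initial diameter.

A steady Z-average does not show that the drug is still all in nanoparticles. Fine crystals can dissolve and feed micron-sized needles that settle or escape sampling, with zeta potential and assay unaffected. Because the finest batches may be most prone, especially when warm, our regression could assign the wrong size to the very samples that matter most.

Eligibility will therefore depend on optical microscopy. We will photograph ten fields of each freshly prepared, redispersed, undiluted batch at 200× and 500×, preventing drying. Needles longer than 2 µm will mark an initial failure, reported separately from storage failures. Remaining batches will be held sealed for ten days at room temperature and 40 °C, then re-examined and sized in drug-saturated diluent filtered at 0.1 µm.

Only batches free of needles throughout, including on dosing day, will enter the flux regression. All exclusions will be listed with their initial diameters. Evidence from other drugs is too limited to supply a safe size, so no batch will be admitted on diameter alone.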